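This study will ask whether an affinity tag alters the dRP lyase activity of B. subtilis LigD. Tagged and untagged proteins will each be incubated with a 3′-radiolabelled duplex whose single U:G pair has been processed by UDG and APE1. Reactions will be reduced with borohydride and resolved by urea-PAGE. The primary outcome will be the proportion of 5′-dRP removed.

Only reactions containing 0.64 mM MnCl₂ and 10 µM dCTP will enter the comparison. Although its lyase chemistry requires no cofactors, LigD gives no detectable release from this gap without filling it, so omitting these would make both proteins falsely appear inactive.

Release will be calculated as sealed plus unsealed dRP-free product, divided by incised substrate. Full-length signal in the no-LigD lane will be subtracted from the sealed band, because uncut DNA migrates there too. We expect active protein to convert about half to two-thirds, and will report tagged activity relative to untagged.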